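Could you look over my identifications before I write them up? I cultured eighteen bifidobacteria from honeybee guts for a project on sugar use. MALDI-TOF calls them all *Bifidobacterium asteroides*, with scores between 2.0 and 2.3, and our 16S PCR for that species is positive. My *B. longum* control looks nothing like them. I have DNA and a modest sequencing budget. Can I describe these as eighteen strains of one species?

You cannot do so yet. The instrument picks the best entry it has, and a close relative without an entry may resemble *B. asteroides* enough to exceed 2.0. The same kinship can preserve the primer sites, so both tests may agree on the wrong name. Your *B. longum* control is too distant to reveal this.

Start by opening the library's species list, which costs nothing and matters most. If the nearest relatives of *B. asteroides* are missing, call your cultures "*Bifidobacterium* sp." and mention the suggested species as provisional. Their origin does not settle it, because bees carry several related species.

Next, obtain almost full-length 16S sequences, keeping the first 300 bases, and compare them with type strains. Do not treat 97% or 98% identity as sufficient, since separate species often exceed it.

Then align and join several housekeeping genes. Consider *groEL*, *recA* and *gyrB*, after checking that they resolve your group. Make a maximum-likelihood tree with bootstrap support, including type strains and several verified isolates. Accept the name for cultures within the *B. asteroides* cluster. Those on a firm branch beside it could be something else.

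Spend your genome budget on those doubtful cultures. Compute average nucleotide identity with the type strain in each direction. Species divide at about 95–96%, so a value near 90% rules the name out regardless of the score. Leave "sp." wherever no type strain fits. Neither sugar fermentation patterns nor G+C content can replace this step.

Finally, enter spectra from the verified cultures into your library. Look at their dendrogram as well as their scores, and trust future calls once the nearest relative stands apart.

Not every laboratory sees this problem, and evidence on its frequency is thin. Borrow a verified sister strain and try it in both of your assays to find out whether it affects you.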